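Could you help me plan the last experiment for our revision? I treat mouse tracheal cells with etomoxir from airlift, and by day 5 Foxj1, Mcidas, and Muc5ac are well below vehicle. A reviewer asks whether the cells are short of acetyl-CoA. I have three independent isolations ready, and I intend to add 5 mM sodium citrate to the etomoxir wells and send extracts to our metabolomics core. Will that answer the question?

Hold the extracts until you know what citrate does without etomoxir. At 5 mM, citrate or acetate can itself stop these cells differentiating, even with pH corrected, perhaps by damping fatty acid oxidation. You could restore acetyl-CoA, see no recovery, and reject a correct hypothesis.

Split each isolation into vehicle (V), etomoxir (I), citrate (S), and both (B), balancing sodium and pH and saving day 0 RNA. Using mean log expression, first calculate (S − I)/(V − I), roughly the best rescue you can expect. If it is near zero, your observed rescue, (B − I)/(V − I), is uninformative. Look for a tolerated dose before paying the core, though there may be none.

In parallel, give etomoxir-free wells either 2 mM benzenetricarboxylate against SLC25A1 or 60 µM SB204990 against ATP citrate lyase from airlift. Both doses are unvalidated. Count ciliated cells around day 10. A loss in healthy cultures would fit a cytosolic shortage. Outcomes vary among labs, so if counts hold steady, check that histone acetylation fell and try knockdown or BMS-303141 before telling the reviewer no.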